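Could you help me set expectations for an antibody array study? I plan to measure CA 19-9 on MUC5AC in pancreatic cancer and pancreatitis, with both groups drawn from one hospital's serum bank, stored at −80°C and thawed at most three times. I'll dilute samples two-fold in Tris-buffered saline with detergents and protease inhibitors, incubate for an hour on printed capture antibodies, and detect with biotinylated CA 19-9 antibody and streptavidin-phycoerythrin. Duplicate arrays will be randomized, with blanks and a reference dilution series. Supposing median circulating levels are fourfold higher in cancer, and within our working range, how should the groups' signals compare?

Each spot captures MUC5AC, and the detection antibody reports the CA 19-9 it carries, so within your working range more of this glycoform gives more fluorescence. The two-fold dilution applies to every sample and preserves the ratio between groups.

Freezing and thawing could distort the comparison if it destroyed much of the epitope, and did so more in one group. However, CA 19-9 is a robust carbohydrate epitope, and both groups come from the same bank with at most three thaws, so any loss should be minor beside a fourfold difference. Randomization also keeps slide variation from lining up with diagnosis.

Individual patients will vary widely, and the groups will probably overlap, so compare medians after subtracting blanks. Use the reference series to convert fluorescence to relative concentration, since any flattening of the curve will compress the raw ratio.

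You should expect clearly higher signals in cancer, with a median roughly four times that in pancreatitis where the response is linear, and about a fourfold difference in calibrated values.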